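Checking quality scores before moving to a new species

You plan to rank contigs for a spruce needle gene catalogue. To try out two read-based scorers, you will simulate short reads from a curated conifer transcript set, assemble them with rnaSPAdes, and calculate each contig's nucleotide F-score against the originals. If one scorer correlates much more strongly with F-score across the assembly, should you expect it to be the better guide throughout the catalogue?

Repeat the comparison without the bottom-scored contigs before trusting that lead. Plot each score against F-score, locate any band at the low end, and count its members. Remove contigs in either tool's band, so that both tools face the same rows. Set the new Spearman correlations beside the full ones, with the cutoffs, counts and a paired bootstrap interval for each difference. The reduced set is selected on the scores, so never quote it alone.

A large bottom group of mixed accuracy can shift a rank correlation. It is known to reverse the order of TransRate and RSEM-eval in default SOAPdenovo-Trans assemblies of simulated short reads. For your assembler and scorers, the shift could be small or run either way.

If accurate contigs appear in the band, inspect them before deleting any, as the cause isn't established. Containment in a longer contig that took their reads supports redundancy. Unique sequence with a few reads suggests low coverage, and your catalogue needs those transcripts.

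Accept the overall lead if the band is tiny, is truly inaccurate, or leaves the order and gap intact. Otherwise, report both comparisons and describe the lead as dependent on that band.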